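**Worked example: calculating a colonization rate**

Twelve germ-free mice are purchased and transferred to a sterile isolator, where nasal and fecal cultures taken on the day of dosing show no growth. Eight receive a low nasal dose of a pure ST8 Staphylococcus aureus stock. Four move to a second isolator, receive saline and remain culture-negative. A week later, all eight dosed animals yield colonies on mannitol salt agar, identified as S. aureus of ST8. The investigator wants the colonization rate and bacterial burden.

The usual calculation is appropriate here. A matching sequence type can mislead when mice arrive with their own S. aureus, as conventionally reared commercial animals sometimes do. A resident can be ST8 and may exclude the inoculum, leaving positive cultures in animals where dosing failed. In that setting, attribution requires screening each shipment and using a finer method, such as spa typing or genome comparison.

These mice, however, were germ-free and culture-negative when dosed, so they had no resident strain to confuse with the stock. Isolator housing and the negative saline controls give no reason to suspect another source. Species confirmation and the matching sequence type are sufficient, and finer typing would not change the answer.

Report that eight of eight inoculated mice carried the administered strain at one week. For each mouse, divide the colony count by the volume plated, then multiply by the dilution factor and the total sample volume to obtain CFU per sample. Attribute the whole count to the inoculum, and summarize the burdens on a logarithmic scale. State that the result applies to germ-free animals.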